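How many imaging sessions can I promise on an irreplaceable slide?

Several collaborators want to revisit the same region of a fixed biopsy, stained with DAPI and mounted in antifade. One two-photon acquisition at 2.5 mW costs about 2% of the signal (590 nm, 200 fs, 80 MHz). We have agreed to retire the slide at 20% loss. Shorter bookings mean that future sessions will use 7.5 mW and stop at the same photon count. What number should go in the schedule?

Provisionally schedule six. Assuming cubic bleaching and quadratic signal would triple the dose and allow only three. For DAPI prepared like yours, expect a bleaching exponent between 1 and 2 and a signal exponent around 1.7. Fading runs 3–9 times faster, but shorter acquisitions leave the dose at 0.5–1.4 times, or up to about 1.8 with saturation. Six sessions at 3.6% each just fit your limit. The evidence is slight, so first measure the fading rate per frame, k, on an expendable matching section. For exponential decay, keep 1 − exp(−kN) below 0.20, where N counts all frames.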